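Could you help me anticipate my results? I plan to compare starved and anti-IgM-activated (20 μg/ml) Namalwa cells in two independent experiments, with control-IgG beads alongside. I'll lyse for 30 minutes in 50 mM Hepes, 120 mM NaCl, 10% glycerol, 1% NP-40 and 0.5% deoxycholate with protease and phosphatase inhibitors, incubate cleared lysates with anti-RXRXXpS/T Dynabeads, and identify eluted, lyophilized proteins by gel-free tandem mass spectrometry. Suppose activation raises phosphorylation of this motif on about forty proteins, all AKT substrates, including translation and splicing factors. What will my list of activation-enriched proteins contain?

Let's follow a phosphorylated substrate from the cell to the spectrometer. At lysis, the inhibitors protect its phosphate, although some chromatin-bound splicing factors may be lost in the clearing spin. Our NP-40 and deoxycholate, with 120 mM salt, leave many protein and RNA-protein complexes intact, so the substrate reaches the beads with its partners attached.

The antibody captures any exposed motif and brings those partners along. That could be a large effect here, because one translation or splicing factor can carry dozens of proteins. When activation increases capture of the substrate, its partners rise too. Control IgG won't remove them, since it never captures the substrate.

We then elute and digest everything together. Most identifications come from unmodified peptides, so we lose track of which protein carried the phosphate. Scarce substrates and those with buried motifs may never appear.

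We should therefore expect a subset of the forty substrates plus many associated proteins whose motif phosphorylation never changed, probably including ribosomal proteins, initiation factor subunits and spliceosomal proteins. The list could well exceed forty. To pick out proteins carrying the phosphorylated motif, we can heat the lysate in SDS, dilute it before immunoprecipitation, and confirm the sites as phosphopeptides.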